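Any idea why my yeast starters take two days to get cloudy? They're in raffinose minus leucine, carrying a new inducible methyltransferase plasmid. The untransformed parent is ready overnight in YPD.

This is probably normal. Yeast grow much more slowly in selective raffinose than in YPD, and a colony coming off glucose needs time to adapt, so two days is unsurprising.

To check, grow an empty-vector transformant beside yours in both raffinose and glucose medium lacking leucine.

- If both are slow only in raffinose, it's the carbon source. Grow a starter overnight in selective 2% glucose, wash, and dilute to OD 0.1 to 0.2 in 2% raffinose for the next night. Adding 0.05 to 0.1% glucose to a raffinose starter also helps, provided it is used up before induction.
- If only your construct is slow in raffinose, the methyltransferase is probably leaking and mildly toxic. Assuming a GAL promoter, keep cells on glucose until the last preculture, and move to a centromeric vector if necessary.
- If both are slow even in glucose, check that the medium covers the strain's other auxotrophies, and whether the marker is leu2-d, which needs a high copy number to support growth.

Use a generous inoculum from a fresh plate, shake well at 30°C, and filter-sterilize the raffinose. If the empty vector behaves the same and both double every three hours or so once growing, just start a day earlier and carry on.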